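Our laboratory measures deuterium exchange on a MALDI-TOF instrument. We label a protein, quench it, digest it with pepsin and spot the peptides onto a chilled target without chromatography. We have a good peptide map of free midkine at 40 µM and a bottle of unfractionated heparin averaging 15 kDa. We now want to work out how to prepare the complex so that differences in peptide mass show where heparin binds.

The design follows from what a peptide's mass records. Its mean uptake is an average over every state that contributes signal:

D = f(free) × D(free) + f(bound) × D(bound) + f(clustered) × D(clustered).

Here each f is a fraction of that signal. With only the first two terms, saturation would give the clearest difference. However, a long heparin chain holds several proteins through promiscuous electrostatic contacts and may promote aggregation. The third term can therefore add protection far from the site, while peptides disappear. Even equimolar heparin can make the whole protein look protected. This happens in solution, whatever the ion source, and an occupancy calculation does not predict it.

You should therefore keep protein in excess and accept partial binding. Partial protection may fade as molecules take turns being free, so you must also measure early.

1. Prepare five proteins per chain, alongside 2:1 and heparin-free samples. Chain molarity is protein molarity divided by the ratio, so heparin in mg/mL = protein in µM × chain mass in kDa / (1000 × ratio). You need 0.12 mg/mL at 5:1 and 0.30 mg/mL at 2:1.
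2. Confirm binding by size exclusion in the labeling buffer, since salt weakens it.
3. Pilot every sample with deuterium, including a time of 30 seconds or less. Compare coverage, envelopes and uptake. Inspect bimodal envelopes before averaging, because they may represent separate populations.
4. Keep the least heparin that gives reproducible, localized protection with good coverage. Reduce it if protection is global or peptides vanish, and raise it gradually if nothing changes.
5. Favor regions that respond first and strengthen with more heparin. Those appearing only at higher amounts may be indirect, and unchanged regions may still be contacts.
6. Look for a matching positive surface patch, and test it by mutagenesis.

The evidence for 5:1 is thin, aggregation is an unproven explanation, and laboratories report mixed results. Let your own pilot decide the ratio.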